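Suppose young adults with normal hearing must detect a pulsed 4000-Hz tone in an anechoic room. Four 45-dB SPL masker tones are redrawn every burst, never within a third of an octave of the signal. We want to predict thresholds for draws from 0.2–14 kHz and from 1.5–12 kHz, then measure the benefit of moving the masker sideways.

Sparse random tones mask far more over three octaves around a signal than over six, with thresholds averaging about 20 dB higher. Excluding the protected band, your widths are 5.46 and 2.33 octaves. Assuming that threshold tracks energy density gives 10 log10(5.46/2.33), only about 4 dB, so staircases based on that assumption can begin inaudibly. Release is co-located minus separated threshold, so any error in a borrowed baseline passes straight into it. Therefore leave room for 20 dB, possibly more when co-located, interleave both ranges within listeners, and subtract within each range.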